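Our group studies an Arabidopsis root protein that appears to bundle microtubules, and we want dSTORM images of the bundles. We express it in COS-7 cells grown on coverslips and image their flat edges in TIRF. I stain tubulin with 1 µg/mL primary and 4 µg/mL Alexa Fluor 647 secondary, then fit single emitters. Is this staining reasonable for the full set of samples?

Yes, go ahead with 4 µg/mL. Ordinary secondary concentrations can become a problem in intact roots, where walls require deeper illumination and out-of-focus fluorescence compounds overlapping blinks. Dilution toward 0.04-0.1 µg/mL may help there, although reports are mixed and it needs testing locally. You are imaging thin COS-7 edges in TIRF, so that source of background is absent, and such sparse labeling could leave holes in your filaments. Wash, postfix and acquire as usual, confirming in the first movie that blinks are separate and microtubules are continuous.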